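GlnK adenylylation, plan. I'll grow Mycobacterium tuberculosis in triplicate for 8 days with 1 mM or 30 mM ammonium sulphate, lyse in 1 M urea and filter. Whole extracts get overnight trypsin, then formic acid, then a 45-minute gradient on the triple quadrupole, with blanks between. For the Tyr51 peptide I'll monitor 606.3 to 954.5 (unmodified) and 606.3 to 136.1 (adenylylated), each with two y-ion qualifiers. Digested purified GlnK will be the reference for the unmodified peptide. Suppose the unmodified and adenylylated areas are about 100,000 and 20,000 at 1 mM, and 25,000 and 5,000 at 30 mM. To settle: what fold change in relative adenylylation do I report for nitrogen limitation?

The areas give an adenylylated-to-unmodified ratio of 0.20 in both conditions, apparently a fold change of 1.0. Whether that means anything depends on where the modified peptide goes.

In the cell, adenylylation attaches AMP to Tyr51, adding 329.05 Da. Enzymes still active in 1 M urea could remove some after lysis, but the phosphodiester itself should largely survive digestion and formic acid. Trypsin then releases two forms of the peptide, which should separate on the column. The unmodified form, about 1,210.6 Da, appears doubly charged at m/z 606.3. The adenylylated form, about 1,539.6 Da, appears at 770.8, or 514.2 when triply charged. A first quadrupole set to 606.3 therefore discards it. Loss of AMP in the source could return a little to 606.3, but that ion would no longer contain adenine.

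Something else must supply the 136.1 signal. An unrelated species in the digest is possible, but there is a much likelier source. Protonated adenine is at 136.06 and the tyrosine immonium ion is at 136.08, which a triple quadrupole cannot distinguish. The unmodified peptide contains tyrosine, so both transitions will measure that same molecule. Its y-ion qualifiers will pass, blanks will be clean, and the ratio will stay fixed as abundance changes, just as these numbers do. Purified, unmodified GlnK should show the same 136.1 peak at the same retention time and at about 20% of the 954.5 area.

No fold change in adenylylation can be reported, including 1.0. The data show only about fourfold more unmodified peptide at 1 mM, assuming equal loading. The digests should be rerun with 770.8 to 136.1, also checking 514.2, with qualifiers from the corrected precursor and an adenylylated standard to establish retention time. The modified-to-unmodified ratio at 1 mM divided by that at 30 mM will then give the required fold change.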